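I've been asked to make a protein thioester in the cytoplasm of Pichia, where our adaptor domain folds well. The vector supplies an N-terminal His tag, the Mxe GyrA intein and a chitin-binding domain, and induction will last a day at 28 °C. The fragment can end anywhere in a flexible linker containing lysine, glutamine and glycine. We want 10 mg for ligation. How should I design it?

Whichever bond I choose has to wait for hours inside a cell before I want it broken. A ranking of cleavage efficiency rewards only the breaking, yet a bond that yields easily to a reagent may also yield to water during the wait.

The tables would send me to lysine or glutamine. Anything hydrolyzed during induction would then be unable to ligate, and I might blame the small harvest on yeast expression. In bacteria at 25–37 °C, such junctions can lose 40–50%. Glycine, despite its poor ranking, can keep losses below about 10% and still release plenty of thioester. Results vary between labs, and for yeast this is only a suspicion.

I'll end at the native glycine and clone the lysine version as a backup. After a small induction of each, I'll run thiol-free gels and compare the fusion and free intein bands, dividing each intensity by its mass. Then I'll bind to chitin without thiols and cleave with 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Glycine goes forward if it survives induction and little fusion remains on the beads.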